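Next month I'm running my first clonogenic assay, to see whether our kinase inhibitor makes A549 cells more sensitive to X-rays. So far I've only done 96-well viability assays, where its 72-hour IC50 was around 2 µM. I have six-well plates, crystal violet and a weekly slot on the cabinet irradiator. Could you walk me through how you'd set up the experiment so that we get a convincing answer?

I'd compare full radiation survival curves with and without inhibitor, using 0, 2, 4, 6 and 8 Gy, triplicate wells and three independent experiments. First run a drug-only colony pilot, because a 72-hour IC50 predicts clonogenic survival poorly. Try 0.1 to 4 µM for 24 hours, and choose a concentration that leaves roughly 70 to 80% survival or better while still inhibiting the target on a western blot. Use that week's irradiator slot to check your seeding numbers.

Start from a good single-cell suspension of log-phase cells, seeding about 150, 300, 600, 1,500 and 4,000 per well for the five doses. A second, threefold higher density at 6 and 8 Gy protects you against empty wells. Let the cells attach overnight, add drug or matched DMSO one to two hours before irradiation, and replace with drug-free medium after 24 hours of exposure. Give each radiation dose its own plate, with three vehicle and three drug wells. Keep shelf height, filter and medium volume constant, confirm the dose rate, and take the 0 Gy plates along too.

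After 10 to 14 days, before colonies merge, rinse gently, fix in methanol and stain with 0.5% crystal violet for 30 minutes. Count colonies of at least 50 cells with the labels hidden, aiming for 20 to 100 per well.

Surviving fraction is colonies per cell seeded, divided by the same figure at 0 Gy. Normalise the drug arm to its own unirradiated control, since this separates sensitisation from drug toxicity. Fit linear-quadratic curves, compare them using experiments as your replicates, and report the vehicle dose divided by the drug-arm dose at 10% survival. A reproducible ratio of about 1.2 or more, with a confidence interval excluding 1, is persuasive.

If you see no sensitisation, try a 24-hour pretreatment before ruling it out, since drug timing can change which cell cycle phase you irradiate. For a long pretreatment, treat and irradiate subconfluent cultures, then trypsinise and plate them. Otherwise, cells seeded beforehand divide into clusters that inflate apparent survival.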